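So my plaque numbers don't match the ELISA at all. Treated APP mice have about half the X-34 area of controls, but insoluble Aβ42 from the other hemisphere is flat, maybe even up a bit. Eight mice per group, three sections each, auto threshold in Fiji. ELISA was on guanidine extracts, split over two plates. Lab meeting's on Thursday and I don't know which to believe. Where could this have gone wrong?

Both could be right. X-34 reports compact fibrillar amyloid, while guanidine also extracts diffuse deposits, so less compact plaques could halve the area without lowering Aβ42. I'd rule out two technical problems before claiming that, though.

My first suspect is the auto threshold, which picks a new cutoff for every image and shifts with background and plaque load. Check that acquisition settings matched, then rerun the raw images blinded with one fixed threshold and inspect the masks. Use matched regions and levels, and plot one value per mouse. Three sections is thin, so go to about six if they vary widely.

Next, look at the plate layout. If the groups were mostly on separate plates, a plate difference could hide the effect. Also check whether the samples sit near the top of the standard curve, where differences flatten. If either applies, rerun all sixteen in duplicate at two dilutions on one plate, with guanidine below the kit's limit (usually 0.1 M or less) and matched in the standards. Normalise to tissue weight. Bear in mind that a whole hemisphere extract can dilute a regional effect.

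If the mismatch survives, stain neighbouring sections with X-34 and an Aβ antibody, skipping formic acid because it disrupts dye binding. Unchanged antibody area with less X-34 supports reduced compaction. If both fall, look again at which regions each assay sampled.

Before Thursday, do the rethresholding and plot X-34 against Aβ42 for each mouse, marked by group, plate and sex. Show both results, and describe the finding as reduced X-34 area with no detectable fall in insoluble Aβ42.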